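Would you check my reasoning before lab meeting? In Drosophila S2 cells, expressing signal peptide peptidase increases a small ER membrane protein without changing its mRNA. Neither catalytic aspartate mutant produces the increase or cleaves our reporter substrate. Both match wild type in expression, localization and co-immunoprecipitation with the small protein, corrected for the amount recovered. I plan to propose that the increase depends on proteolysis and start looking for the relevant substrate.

The usual reading credits cleavage when aspartate mutants lose an effect, and it misleads when those mutations also stop the protease from binding and protecting an uncleaved partner. Separating those explanations calls for an inactive mutant that keeps both aspartates, such as a PAL-motif mutant. Your mutants, however, bind as well as wild type, so lost binding does not explain their failure. Go ahead and say that the data favor proteolysis. Compare membrane proteomes from wild-type and mutant transfections, then test whether the candidate substrates control your protein's level.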